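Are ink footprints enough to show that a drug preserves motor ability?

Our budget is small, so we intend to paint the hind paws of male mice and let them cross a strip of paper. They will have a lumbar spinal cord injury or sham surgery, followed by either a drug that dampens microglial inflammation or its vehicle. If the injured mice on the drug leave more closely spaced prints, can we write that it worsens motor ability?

Footprints record how an animal walks, which can differ from what it can do. After 12 weeks of neck cord compression, female mice lacking the gene Mir21 take shorter strides than wild types but outperform them in swimming and on a rotating rod. If your drug acts similarly, which is an open question, you would call a benefit harm.

Time the crossings and compare strides at matched speed. Add one filmed swim and one session counting paw withdrawals to a fine filament, including shams on both treatments. If stride and swim speed rank the groups alike, keep the footprints. Otherwise, report each separately.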